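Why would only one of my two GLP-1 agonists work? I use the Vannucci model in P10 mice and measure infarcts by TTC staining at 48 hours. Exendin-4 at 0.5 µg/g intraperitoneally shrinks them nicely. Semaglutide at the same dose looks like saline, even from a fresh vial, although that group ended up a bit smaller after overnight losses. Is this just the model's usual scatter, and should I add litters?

Measure blood glucose in injured pups from each arm, before injection and 30 minutes, 2 hours and 24 hours later. Unlike exendin-4, that semaglutide dose can leave them hypoglycaemic for a day, worsening infarcts and possibly explaining your losses. Extra litters would only repeat the bias. Tally deaths per arm, and if readings drop, try one 0.25 µg/g injection with 2 mg/g glucose by mouth, rechecking that levels recover. The causal link isn't settled, so run saline and both doses with and without glucose to see which change helps.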